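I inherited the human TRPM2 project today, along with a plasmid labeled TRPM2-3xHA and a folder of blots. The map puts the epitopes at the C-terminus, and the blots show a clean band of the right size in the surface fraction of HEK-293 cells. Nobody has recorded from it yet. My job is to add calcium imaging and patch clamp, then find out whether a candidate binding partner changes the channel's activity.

A surface band shows that TRPM2 has arrived, but it says nothing about whether the channel opens. With three HA copies on its tail, the human channel arrives yet hardly responds to H2O2 and passes far less current, even at high ADP-ribose. The likely reason is disturbance of the NUDT9H domain needed for gating. If I simply started recording, I would be testing the partner on a damaged channel.

So my first job is mutagenesis. I will put a stop right behind the first HA copy and sequence to make sure the other two fall outside the coding region. That should bring most function back. A flexible linker is tempting, but it is untested.

Support for the rescue is still modest, so I want untagged and mock cells beside the new construct. I will image with Fura-2 and 10 mM H2O2, then measure peak current over capacitance at 0.2 and 0.6 mM ADP-ribose, holding pipette calcium constant.

I must also repeat the biotinylation, since those old blots cannot tell me whether one epitope is detectable. The partner experiments come after that.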